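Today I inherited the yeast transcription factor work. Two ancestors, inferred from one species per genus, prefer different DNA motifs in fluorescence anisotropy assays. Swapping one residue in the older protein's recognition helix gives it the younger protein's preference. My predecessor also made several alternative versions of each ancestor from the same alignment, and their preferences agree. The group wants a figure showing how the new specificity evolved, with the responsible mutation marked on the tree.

Marking a branch asserts a date, and binding assays don't measure dates. The alternative proteins reassure me about the phenotypes, but all descend from one choice of species. If my genus representatives each picked up this residue independently, every version could wrongly assign it to their ancestor. A residue that changes specificity so effectively is just the sort that might evolve repeatedly.

I need depth within the genera. I'll pull all usable genomic and transcriptomic homologs, seek out species that split off early, and add near outgroups. After estimating a new tree and new ancestors, I'll relist the differences, colour the tips by residue and examine support at the two nodes. Scattered islands of the residue, with early species lacking it, would point to separate gains. I know of no established sample size that is enough, so I'll rerun larger and larger subsets and watch whether the assignment steadies.

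Whichever changes remain on the branch go into the rebuilt older protein, alone and together, and the best gets repeated in a second reconstruction. A mutation earns its mark when both its position and its binding effect hold. Meanwhile, the caption says "sufficient to switch preference; timing provisional."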